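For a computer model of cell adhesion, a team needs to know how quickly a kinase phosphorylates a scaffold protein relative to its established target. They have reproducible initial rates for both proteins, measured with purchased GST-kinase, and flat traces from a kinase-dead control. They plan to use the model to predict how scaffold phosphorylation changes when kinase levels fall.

The natural move is to enter the measured rate ratio. However, each background-corrected rate equals active enzyme concentration times that preparation's turnover of the substrate, so

R = (E × k_scaffold) / (E × k_target) = k_scaffold / k_target.

Enzyme amount cancels, but any tag effect on specificity remains. A GST preparation can supply all of k_scaffold while leaving k_target normal. The dead mutant merely sets E to zero.

Therefore, measure both substrates side by side with mock-treated fusion and cleaved, repurified kinase. If R holds, use it as an in vitro estimate. If only scaffold phosphorylation vanishes, these data cannot support that link in the model.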